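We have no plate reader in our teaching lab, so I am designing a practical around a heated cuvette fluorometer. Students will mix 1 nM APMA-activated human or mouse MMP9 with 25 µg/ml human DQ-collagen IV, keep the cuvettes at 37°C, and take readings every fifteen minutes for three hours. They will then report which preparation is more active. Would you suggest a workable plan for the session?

Pairing mouse MMP9 with human collagen IV will probably give blank-level readings in a cuvette too. Students would watch the human signal rise and wrongly call the mouse enzyme dead. Rehearse this once, as the supporting evidence is modest.

For the comparison, supply 25 µg/ml DQ-gelatin, which both enzymes digest. Start with 0.25 nM human enzyme, 1 nM mouse enzyme, and an enzyme-free cuvette, reading frequently for 30 minutes. Check that halving each enzyme halves its net rate. Students then subtract the blank slope and divide by enzyme concentration.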